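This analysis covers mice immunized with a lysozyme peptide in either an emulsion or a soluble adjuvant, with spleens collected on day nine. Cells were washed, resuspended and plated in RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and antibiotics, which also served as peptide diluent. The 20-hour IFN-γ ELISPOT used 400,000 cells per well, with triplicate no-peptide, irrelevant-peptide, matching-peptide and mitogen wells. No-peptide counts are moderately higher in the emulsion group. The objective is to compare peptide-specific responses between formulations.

No-peptide wells measure what cells secrete in the culture medium, including any response to the medium itself. This matters when a proprietary serum-free product supplies albumin or other proteins, because cells from just one immunization group may react to an ingredient. In that case, each animal's cells should be compared in the product and in protein-free RPMI.

Here, the cells and peptides were prepared in protein-free RPMI from the outset. There is no proprietary supplement to remove, and 20 hours is within the period for which this medium supports splenocyte recall. No medium comparison is needed, and the analysis will use ordinary background subtraction.

1. Each sample will be checked for acceptable viability and a clear mitogen response. Damaged or uncountable wells will be flagged with group labels concealed, and one set of reader settings will apply throughout.
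2. Triplicates will be averaged for each mouse and condition. The mouse will be the unit of analysis.
3. The specific response will be the matching-peptide mean minus the same animal's no-peptide mean. Multiplying by 2.5 will give spots per million splenocytes.
4. Irrelevant-peptide counts will be compared with no-peptide counts to check that the response depends on peptide identity.
5. Formulations will be compared by Welch's t test on the specific responses. The report will give the mean difference and its 95% confidence interval, together with a plot showing every animal.
6. Unsubtracted counts and backgrounds will be presented beside the net values, so that readers can see how much was subtracted in each group.

The higher background in the emulsion group will be described as IFN-γ secretion without added peptide. Continuing activation in vivo is a reasonable possible explanation, although these wells alone cannot prove it. The conclusion about the formulations will rest on the background-subtracted responses.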